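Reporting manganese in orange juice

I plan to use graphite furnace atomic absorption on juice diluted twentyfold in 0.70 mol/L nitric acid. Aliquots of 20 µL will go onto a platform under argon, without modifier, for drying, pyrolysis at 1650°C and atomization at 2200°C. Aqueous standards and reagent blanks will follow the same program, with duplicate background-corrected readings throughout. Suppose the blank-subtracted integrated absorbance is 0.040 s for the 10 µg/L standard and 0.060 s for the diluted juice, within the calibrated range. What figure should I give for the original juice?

By proportion, the diluted juice contains 15 µg/L, and the twentyfold dilution gives 300 µg/L, or 0.30 mg/L, in the original. That is a believable level for orange juice, but the calculation assumes that the same fraction of manganese reaches atomization from sample and standard.

Pyrolysis at 1650°C makes that assumption unsafe. Without a modifier, manganese generally begins to escape at roughly 1100–1200°C, and even with one the usual limit is around 1400°C. Your program is several hundred degrees too hot, so substantial loss is expected before the reading starts. The standard's signal points the same way. A 20 µL aliquot at 10 µg/L contains 200 pg, which on the main 279.5 nm line should give roughly 0.15–0.4 s, depending on the instrument, against your 0.040 s.

Running standards through the same program would cancel the loss only if it were equal in both. The juice leaves carbon and salts of potassium, magnesium and calcium, including phosphates, which change how manganese is held and released. With losses this large, modest differences matter greatly. If the standard retained 20% and the juice 40%, for example, the true concentration would be 150 µg/L. Better retention in the juice is plausible and would inflate your result, but these readings establish neither the size nor the direction of the error. Blanks, background correction and duplicates cannot restore manganese that has already left the tube.

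Run pyrolysis curves for both diluted juice and standard, and choose a temperature on the plateau of both, probably near 1000–1100°C without modifier, or somewhat higher with palladium and magnesium nitrate. Recalibrate, diluting further if necessary, and check that a spike into the juice is recovered. You should not report 0.30 mg/L from this run; the figure must come from the repeat measurement.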